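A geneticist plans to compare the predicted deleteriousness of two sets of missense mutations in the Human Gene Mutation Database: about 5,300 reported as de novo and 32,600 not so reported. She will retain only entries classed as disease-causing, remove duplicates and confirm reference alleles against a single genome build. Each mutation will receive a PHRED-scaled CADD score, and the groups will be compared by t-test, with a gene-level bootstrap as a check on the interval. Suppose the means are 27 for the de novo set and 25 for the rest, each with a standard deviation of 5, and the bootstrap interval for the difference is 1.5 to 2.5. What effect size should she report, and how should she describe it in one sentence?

CADD combines conservation, protein-level and other annotations into a score, and the PHRED scale expresses its rank among all possible single-base substitutions in the genome. A score of 20 marks the top 1% and 30 the top 0.1%, so means of 25 and 27 place both groups among the highly ranked variants.

Might another predictor erase the gap? CADD scores substitutions whether or not they are common, both sets consist of mostly rare disease-causing missense changes scored identically, and other predictors draw on much of the same conservation information. Another tool might give a different magnitude, but that would not alter a result stated in CADD units.

Cohen's d is (27 − 25)/5 = 0.4, with an interval of approximately 0.3 to 0.5 from the gene-level bootstrap. This is a small to moderate effect with substantial overlap.

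She could write: “Disease-causing missense mutations reported as de novo had modestly higher CADD-predicted deleteriousness than those not so reported (mean 27 versus 25; difference 2.0, bootstrap interval 1.5 to 2.5; Cohen's d = 0.4).”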